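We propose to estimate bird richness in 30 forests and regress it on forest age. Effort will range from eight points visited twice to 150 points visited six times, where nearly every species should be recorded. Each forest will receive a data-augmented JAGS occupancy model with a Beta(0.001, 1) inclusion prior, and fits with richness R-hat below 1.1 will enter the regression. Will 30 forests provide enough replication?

That depends on which forests survive your filter. A quality screen distorts a sample whenever failing it is tied to a property of the units, and here failure is tied to completeness. You risk discarding your best-known forests while retaining sparse surveys, which tend to converge on wide, often inflated estimates.

In these models, the highest richness R-hat values, beyond 1.5 and up to infinity, arise when almost nothing was missed. The inclusion indicators scarcely move, possibly because each must wait until its species occupies no point at all.

Remove the automatic exclusion before settling replication. Estimate each forest's missed fraction from a pilot fit. Where it exceeds about 15–20%, don't count the estimate as reliable. Where it is near zero, disperse the starting indicators, examine hyperparameters and richness traces separately, and report any sticking with that forest's estimate.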